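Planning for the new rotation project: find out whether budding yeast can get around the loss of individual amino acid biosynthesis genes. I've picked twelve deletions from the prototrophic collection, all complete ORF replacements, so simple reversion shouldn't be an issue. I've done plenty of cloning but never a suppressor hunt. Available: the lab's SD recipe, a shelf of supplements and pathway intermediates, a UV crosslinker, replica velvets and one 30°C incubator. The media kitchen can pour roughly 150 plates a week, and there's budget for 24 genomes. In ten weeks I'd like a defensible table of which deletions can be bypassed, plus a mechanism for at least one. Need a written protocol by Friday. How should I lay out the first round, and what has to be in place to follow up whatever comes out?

Grow three independent supplemented cultures per deletion, wash twice and plate 10^8 cells on both SD and SD with 1% of the normal supplement. Repeat after UV (calibrated to 30 to 50% survival) and overnight supplemented recovery in darkness. Split these 144 plates over two weeks, leaving room for viable counts and wild-type controls. Incubate bagged for three weeks.

Meanwhile, verify the deletions by PCR, prepare marked opposite-mating-type deletion strains and book sequencing for week six. Restreak hits on SD, recheck the deletion, freeze and backcross. Sequence independent suppressors alongside their parents, then reconstruct one recurrent mutation to establish the mechanism.

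Expect many blanks. An inefficient bypass might need extra substrate, so in week three, replate those with a plausible substrate (ammonium or a precursor before the block) at levels up to wild-type tolerance. Report remaining blanks as "no bypass detected on these media", with an upper frequency limit of three divided by the viable cells plated.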